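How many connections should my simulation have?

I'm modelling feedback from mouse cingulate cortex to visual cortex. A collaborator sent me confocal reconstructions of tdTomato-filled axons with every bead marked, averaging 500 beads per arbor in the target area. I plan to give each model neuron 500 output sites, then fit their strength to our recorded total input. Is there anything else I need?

Your beads were marked in a tdTomato fill, which reports axon thickness. Some will lack synapses, and some synapses will sit between them. Since you fit a fixed total input, overestimating the site count makes each site look too weak, and underestimating it does the opposite.

Use 500 × p/s sites, where p is the synaptic share of beads and s is the share of presynaptic sites visible as beads. There is no standard value for either. Findings vary among labs, and nobody has established whether pathways or methods account for that.

For now, label 500 as a raw bead count and run a sensitivity sweep. You might assume p from 0.6 to 0.95 and s from 0.75 to 1, stating that these are assumptions. That gives 300 to about 630 sites, so fitted strength varies roughly twofold if inputs add linearly.

If your conclusion changes across the sweep, ask your collaborator for electron microscopy of the imaged axons, scoring beads for p and searching the shafts for s.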